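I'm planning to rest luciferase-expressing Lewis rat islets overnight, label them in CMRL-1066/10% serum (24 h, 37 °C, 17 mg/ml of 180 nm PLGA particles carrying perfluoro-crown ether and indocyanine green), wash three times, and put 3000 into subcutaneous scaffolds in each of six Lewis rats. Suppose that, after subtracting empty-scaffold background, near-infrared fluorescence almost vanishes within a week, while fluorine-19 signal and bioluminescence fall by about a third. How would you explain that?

Most likely you've lost the dye while keeping roughly two-thirds of the graft. Indocyanine green is only physically trapped in PLGA, so it can leak out and be cleared, and it degrades in water at body temperature. The perfluoro-crown ether is inert and practically insoluble, so it stays much longer. Fluorine alone could linger in macrophages, but bioluminescence needs living islet cells, and the two agree.

Could a day in such concentrated particles have hurt the islets? If cell death explained the vanished fluorescence, bioluminescence would have collapsed too. Losing a third is unsurprising under the skin before vessels grow in. I'd follow these grafts by fluorine and bioluminescence, keeping fluorescence for early placement checks.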